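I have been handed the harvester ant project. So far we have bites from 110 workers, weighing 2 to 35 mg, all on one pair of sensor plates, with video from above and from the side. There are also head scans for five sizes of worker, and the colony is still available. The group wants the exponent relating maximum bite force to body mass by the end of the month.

The small workers opened wider, so my instinct is to boost their forces using one force-angle curve. But the best angle may itself shift with size. If small workers peak wider, the large ones could be the handicapped group, and I would push the exponent the wrong way.

So I need more bites, at several spacings, from at least eight workers within about 25% of each scanned ant's mass. After correcting for bite direction and leverage, I'll fit:

F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

The scans give muscle volume V and out-lever Lo. Rotating the jaw gives fibre length L, pennation φ and in-lever Li. I'll borrow leaf-cutter constants, σ = 1.16 MPa and β = 5.34.

Crucially, each class gets its own fitted angle at which L reaches its optimum, Lopt. I'll regress those angles on mass before considering pooling, scale each curve to peak at one, divide forces by their curve values, and refit.

Evidence for the shift comes from one species, so I'll check that my trend survives dropping sparse classes and that residuals no longer track angle.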